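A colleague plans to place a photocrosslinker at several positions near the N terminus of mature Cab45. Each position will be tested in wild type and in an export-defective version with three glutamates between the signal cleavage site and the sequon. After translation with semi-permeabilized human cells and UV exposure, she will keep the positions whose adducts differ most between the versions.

This screen could select positions that report on the glycan. Under these conditions, the glutamate version of Cab45 undergoes cleavage but receives no sugar at its intact sequon, so adducts can differ for that reason alone.

The outcome is not uniform across laboratories or acidic mutants. She should run her protease-protected products with and without PNGase F, accepting direct comparisons only where both bands drop by the same amount. By default, she should change the sequon asparagine to glutamine in both parent constructs and build the photocrosslinker series from those.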